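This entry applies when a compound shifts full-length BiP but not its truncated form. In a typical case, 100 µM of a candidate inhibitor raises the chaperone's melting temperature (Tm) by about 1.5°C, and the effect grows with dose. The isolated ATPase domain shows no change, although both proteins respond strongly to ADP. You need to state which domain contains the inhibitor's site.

Do not assign the site from the truncation alone. A domain with exposed hydrophobic surface can bind many things weakly, allowing a detergent to give the same result. Such binding can be both reproducible and dose dependent. Steps 1 and 4 matter most.

1. Prepare every construct at about 7.5 µM in matched buffer and DMSO. Run replicates of vehicle, inhibitor, ADP, and 100 µM CHAPS. This matches the inhibitor's concentration and is well below the detergent's critical micelle concentration.

2. Include inhibitor plus saturating ADP, about 100 µM. A shift beyond that of ADP alone suggests contact outside the nucleotide pocket, without proving specificity.

3. Calculate ΔTm = Tm(with additive) − Tm(matched reference), with its uncertainty. If inhibitor and CHAPS track each other across constructs, the scans cannot establish a site.

4. Measure binding by surface plasmon resonance, with a known ligand as the positive control. Use twofold dilutions from about 200 µM, as solubility allows, and fit R = Rmax × C/(Kd + C), where R is the response at concentration C. For one site, Rmax should not exceed the immobilized protein response multiplied by the compound-to-protein molecular weight ratio. An excessive Rmax with no plateau points to nonspecific or very weak binding.

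5. Check stoichiometry by isothermal titration calorimetry, subtracting dilution heats. Featureless heats leave weak binding possible, because a sigmoidal curve needs protein well above Kd.

6. Name a domain only if saturation, stoichiometry, and truncation agree. For a detergent-like shift without saturation, report a domain-dependent interaction with no evidence of a specific site over the range tested.

Support for the detergent comparison is narrow, and results differ among laboratories. Detergents can also decrease Tm, sometimes substantially, so verify the direction and size under your conditions. A match does not prove a shared mechanism or rule out inhibition, and some specific ligands give small shifts.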